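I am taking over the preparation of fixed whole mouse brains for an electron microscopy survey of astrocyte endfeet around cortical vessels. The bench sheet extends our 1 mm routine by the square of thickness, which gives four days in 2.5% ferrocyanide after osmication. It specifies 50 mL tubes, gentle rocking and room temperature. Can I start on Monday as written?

What catches my eye is that the deepest tissue sets the clock, while my targets lie near the outside. If a bath can wash out stain, shallow structures endure that loss for almost the whole wait.

Ferrocyanide can wash out osmium in just this way, leaving pallor at the rim and around vessels. I could score faded endfeet as missing, or lose cortex altogether, since days at room temperature can disintegrate tissue.

So the sheet is not ready. Nor will I impose an arbitrary cap, because the onset of damage is uncertain and short baths can leave gradients. An established whole-brain protocol uses long rinses and 48–72 hours of ferrocyanide at 4 °C. I will get it, confirm that it fits our samples, and follow all of it, including any later osmium steps.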